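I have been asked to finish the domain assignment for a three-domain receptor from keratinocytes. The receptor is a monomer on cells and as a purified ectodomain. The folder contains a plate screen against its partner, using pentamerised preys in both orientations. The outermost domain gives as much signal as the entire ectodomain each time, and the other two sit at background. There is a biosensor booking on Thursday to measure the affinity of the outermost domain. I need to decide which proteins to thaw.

Plate screens can miss a binding domain cut from a homodimer, possibly because the fragment loses its pairing. That would be a reason to put every negative domain on a chip. My receptor is monomeric, though, so it has no pairing to lose, and one domain already reproduces the full signal. I will simply confirm that hit by surface plasmon resonance. I need the outermost domain, the entire ectodomain, the tag reference and the partner, freshly gel-filtered. Specific, saturable binding with comparable affinity will place the main site in that domain.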